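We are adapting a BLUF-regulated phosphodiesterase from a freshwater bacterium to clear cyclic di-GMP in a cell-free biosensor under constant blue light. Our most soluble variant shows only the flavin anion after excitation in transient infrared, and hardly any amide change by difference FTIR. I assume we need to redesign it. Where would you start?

Find out whether it already works. Constant light can accumulate a long-lived state that single pulses barely populate, and difference FTIR overlooks enzyme that was active before illumination.

Incubate variant and parent with several cyclic di-GMP concentrations, both under your sensor's lamp and in darkness. Quench timed samples, quantify product by HPLC, and compare kcat, KM, their ratio and absolute dark rates. Also look for a slight flavin red shift with the lamp on, although that is only a clue. This caution rests on limited cyclase evidence, so base any redesign on your own rates.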